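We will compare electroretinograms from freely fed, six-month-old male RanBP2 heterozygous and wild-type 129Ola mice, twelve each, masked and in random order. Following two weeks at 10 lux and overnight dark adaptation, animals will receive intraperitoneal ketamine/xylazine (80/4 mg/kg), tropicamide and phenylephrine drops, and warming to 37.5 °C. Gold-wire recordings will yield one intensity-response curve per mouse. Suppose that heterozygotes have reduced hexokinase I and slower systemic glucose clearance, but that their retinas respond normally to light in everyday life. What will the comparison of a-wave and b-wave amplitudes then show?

Let's follow the glucose, since we are recording from anaesthetized mice. Xylazine suppresses insulin release, so in fed animals we might go from roughly 8 mM to 15–25 mM over 30–60 minutes, just when we are recording. Mouse electroretinograms respond to glucose, so if the heterozygotes climbed further, we could see an amplitude difference that doesn't exist in everyday life.

How big a gap would we need? With roughly 15–20% scatter between animals and twelve per group, we can detect an amplitude difference of about 20%. If the whole 10–15 mM rise changes amplitudes by a few tens of percent, as a rough allowance, the genotypes would have to differ by a large part of that rise. But clearing a glucose load depends heavily on insulin, which we have suppressed in both groups. Both should climb along similar curves, driven largely by liver output. Even a residual gap of 2–3 mM would give us only several percent, and less as the retinal response levels off.

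Could reduced hexokinase I become limiting during the test? Its Km is roughly 0.05–0.1 mM, so it should be near saturation both before and after injection, and extra glucose hardly changes the relative capacity of the two genotypes. Nor are we imposing an unusual load. Photoreceptors use the most energy in darkness, which these retinas handle every night, and brief flashes add little. Two weeks at 10 lux should not exhaust anything either.

So we expect overlapping intensity-response curves, with no significant genotype difference in either a-wave or b-wave amplitude. Anaesthesia may shift absolute amplitudes in both groups, but it is unlikely to separate them. We should keep the interval from injection to recording constant, and a tail glucose reading at the end will confirm that the groups rose together.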